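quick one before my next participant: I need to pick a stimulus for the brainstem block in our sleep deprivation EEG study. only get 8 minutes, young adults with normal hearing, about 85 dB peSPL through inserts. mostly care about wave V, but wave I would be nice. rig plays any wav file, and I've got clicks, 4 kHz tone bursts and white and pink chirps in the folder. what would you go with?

Go with the white chirp. At 85 dB peSPL, it should give a bigger wave V than the click, and perhaps a slightly bigger wave I. The pink one is likely to gain less over a click, even for wave V, probably because its stronger early bass desynchronizes the cochlear base. Choose clicks only if earlier participants already had them.

Run about 21 per second with alternating polarity, giving roughly 10,000 sweeps in 8 minutes. Record Cz to ipsilateral mastoid, sampling at 10 kHz or more, and check that the amplifier's low-pass is around 3 kHz or higher. Wave I may still be faint in some people.

Check that the level is calibrated for that file, and note where the trigger falls in the chirp. Keep posture identical across sessions, since sleepy participants relax more and give cleaner traces.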